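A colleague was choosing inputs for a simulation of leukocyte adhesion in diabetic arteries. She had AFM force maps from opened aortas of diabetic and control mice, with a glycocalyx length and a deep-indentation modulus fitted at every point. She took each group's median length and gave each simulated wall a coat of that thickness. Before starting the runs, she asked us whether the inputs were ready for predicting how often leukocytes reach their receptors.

Taking the overall median is customary, but it includes bare sites, where the brush fit returns spurious short lengths and high moduli. Her simulated thin coat could really be a full-height coat with gaps, which would expose receptors very differently.

She should first classify the curves with a two-component Gaussian mixture on log length and log deep modulus, checking that the clusters are distinct and spatially patchy. Each mouse then supplies two inputs. The fraction in the long, soft cluster sets the coated area, and only that cluster's geometric mean length sets the height.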